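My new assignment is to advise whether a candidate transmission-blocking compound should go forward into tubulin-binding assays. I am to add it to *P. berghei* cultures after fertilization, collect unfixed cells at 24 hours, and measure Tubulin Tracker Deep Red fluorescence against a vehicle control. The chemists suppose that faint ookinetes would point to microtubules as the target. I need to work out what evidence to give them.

The natural first move is to add dye to the wells and compare average intensity. But mature ookinetes have a membrane that lets little of this probe through. My vehicle controls could be nearly blank with all their microtubules in place, leaving me no decrease to detect.

Instead, I'll permeabilize both groups with lysophosphatidylcholine at 250 µg/mL for 2 minutes, wash it away, and stain for 45 minutes at room temperature with 1:2000 tracker and anti-P25. Other labs' results are mixed, so on day one I'll also stain vehicle ookinetes without permeabilizing, along with an early-stage positive control. If those intact ookinetes label, I can skip the step.

I expect just a share of cells to take up dye even then. I'll count that share among all P25-positive cells and compare patterns within shape classes, keeping any that the compound leaves round. Faintness could still mean poor entry, so it can't identify a target.

I'll recommend the binding assays only after fixed-cell immunofluorescence confirms that the compound disturbs microtubules.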